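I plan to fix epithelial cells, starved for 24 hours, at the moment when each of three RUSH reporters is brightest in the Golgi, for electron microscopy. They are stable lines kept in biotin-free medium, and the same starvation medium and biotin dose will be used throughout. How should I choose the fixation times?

**Best answer:** Premature leakage caused by stray biotin is the usual worry, but your medium takes care of that.

Your reporters do share a trigger, and anything that disturbs a shared step shifts all the results together. Starvation may slow unhooking, which is why several late RUSH cargoes can't prove that ER export is generally impaired.

That only misleads someone who assigns the delay to transport. You need the total wait from biotin to Golgi, and any slow release belongs in that total, since it will also occur in the dishes you fix.

Just run ordinary RUSH on each starved line. Add biotin, image about once a minute with a Golgi marker until the signal passes its peak, and fix your samples at that reporter's median peak time.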